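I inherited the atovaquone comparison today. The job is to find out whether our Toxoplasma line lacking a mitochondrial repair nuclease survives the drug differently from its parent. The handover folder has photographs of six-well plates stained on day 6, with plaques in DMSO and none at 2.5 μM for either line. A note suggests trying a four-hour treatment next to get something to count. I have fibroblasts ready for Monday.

I should keep the drug on and wait until about day 12. The mutant could be alive but too slow to clear fibroblasts by day 6, and a four-hour pulse would only tell me about recovery after washout.

I'll dose after invasion, fix separate DMSO plates on day 6, and later fix both treated lines together. Survival will be 100 × treated plaques / DMSO plaques. Since day 12 comes from just one lineage, I'll look for healthy vacuoles in spares on days 5 and 7 and follow them until plaques are countable.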